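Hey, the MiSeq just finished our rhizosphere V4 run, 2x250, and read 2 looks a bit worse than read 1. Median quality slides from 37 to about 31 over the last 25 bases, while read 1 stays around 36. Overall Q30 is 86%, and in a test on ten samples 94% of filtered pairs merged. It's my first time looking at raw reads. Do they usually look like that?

Yes, they usually look like that, and yours is a good run. Read 2 is nearly always a little worse because it is sequenced later, after the clusters have been regenerated. Quality also falls towards the end of a read as the molecules in each cluster drift out of step.

A median of Q31 still means less than one error per thousand bases at that quality, and 86% Q30 is comfortably above Illumina's 75% specification for 2x250. Your 94% merge rate is healthy too. The V4 insert is only about 253 bases, so the weaker tail of read 2 overlaps a strong part of read 1.

Before processing the rest, check whether the reads begin with your primers, and remove them with cutadapt if so, as their degenerate positions create spurious variants. Otherwise I'd keep the settings from your test. For reference, typical DADA2 values are truncation at about 220 bases forward and 200 reverse, with a maximum of two expected errors per read, which leaves plenty of overlap.

As you run the full set, keep a count of the reads surviving filtering, merging and chimera removal, since that makes an odd sample easy to spot. With rhizosphere material, also remove chloroplast and mitochondrial sequences after assigning taxonomy and before judging sample depth, because root DNA can take a fair share of the reads.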